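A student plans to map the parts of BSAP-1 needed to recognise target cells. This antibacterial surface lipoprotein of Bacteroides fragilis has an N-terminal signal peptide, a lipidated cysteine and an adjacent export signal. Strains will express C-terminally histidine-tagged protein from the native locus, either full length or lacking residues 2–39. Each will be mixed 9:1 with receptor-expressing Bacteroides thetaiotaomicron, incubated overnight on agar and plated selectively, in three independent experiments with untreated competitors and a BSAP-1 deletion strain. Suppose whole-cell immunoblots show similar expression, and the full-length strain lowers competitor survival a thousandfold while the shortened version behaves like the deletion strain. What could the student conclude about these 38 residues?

The student could conclude that residues 2–39 are needed for killing by intact cells, but nothing about whether they recognise the target.

A lipoprotein's signal peptide occupies roughly its first 20 residues, followed by the lipidated cysteine and, here, the export signal. This deletion removes that delivery machinery, so the protein will almost certainly remain in the cytoplasm. It would then fail to kill even with a perfect binding site. Whole-cell immunoblots cannot reveal this, because they count trapped and surface protein alike.

To map recognition, the student should keep the N-terminal targeting sequences, mutate downstream regions, and confirm surface display by protease accessibility or antibody staining of intact cells.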